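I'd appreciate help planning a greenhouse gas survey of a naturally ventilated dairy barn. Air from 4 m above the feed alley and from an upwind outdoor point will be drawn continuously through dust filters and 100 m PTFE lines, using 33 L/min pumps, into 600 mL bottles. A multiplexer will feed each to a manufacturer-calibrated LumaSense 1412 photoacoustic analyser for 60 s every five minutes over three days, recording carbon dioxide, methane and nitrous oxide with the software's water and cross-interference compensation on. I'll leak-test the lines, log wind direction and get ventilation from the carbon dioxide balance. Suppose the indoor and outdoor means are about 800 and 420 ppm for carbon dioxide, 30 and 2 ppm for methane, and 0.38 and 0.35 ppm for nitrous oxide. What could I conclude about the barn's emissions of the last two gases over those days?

Your nitrous oxide difference is only 0.03 ppm, roughly this analyser's detection limit. Averaging hundreds of readings reduces random noise, and alternating lines on one instrument cancels most slow drift. Neither removes residual interference from water vapour and carbon dioxide, which are both higher indoors. Even with compensation on, a small correction error could create or hide the whole difference. You therefore could not quantify nitrous oxide emission, or establish that there was any.

Methane is on much firmer ground, with an excess of 28 ppm. Dividing by the 380 ppm carbon dioxide excess gives 0.074 mol per mol, or about 27 g of methane per kg of carbon dioxide produced. Multiply that by the barn's estimated carbon dioxide output, using periods when the outdoor inlet was upwind, to obtain its approximate methane emission for those days.

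If you need a nitrous oxide figure, collect paired indoor and outdoor samples for gas chromatography with electron capture detection, or use a laser analyser with precision near 1 ppb. Otherwise, report it as unresolved.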